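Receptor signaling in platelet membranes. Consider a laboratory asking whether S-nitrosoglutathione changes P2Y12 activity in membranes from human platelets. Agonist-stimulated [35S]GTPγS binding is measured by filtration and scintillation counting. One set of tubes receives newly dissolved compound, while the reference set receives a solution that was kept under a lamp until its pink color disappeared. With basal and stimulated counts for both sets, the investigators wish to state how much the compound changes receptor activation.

The reference tubes contain decomposition products, whose activity cannot be judged from color. In brain sections, aged S-nitrosocysteine can almost eliminate receptor-stimulated binding. Whether S-nitrosoglutathione does likewise in platelet membranes is not established, so test the bleached solution separately against untreated and pH-matched vehicle tubes, using several receptors. Accept it as a control only if it is inactive. Express each basal-subtracted response as a percentage of the untreated one. To establish specificity, check that 1 mM dithiothreitol during labeling reverses the fresh compound's effect and that another fresh S-nitrosothiol reproduces it.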